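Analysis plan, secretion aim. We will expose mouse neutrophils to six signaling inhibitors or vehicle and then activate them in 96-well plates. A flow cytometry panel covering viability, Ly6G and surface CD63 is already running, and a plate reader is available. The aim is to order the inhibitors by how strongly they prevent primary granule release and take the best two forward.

The primary endpoint will be supernatant myeloperoxidase (MPO), measured by ELISA. CD63 also reaches the surface on other vesicles, so about half the signal can persist when MPO release is fully blocked. Because this gap depends on the pathway inhibited, CD63 could select the wrong two compounds. Evidence on its size is thin, so we will report both readouts and apply no correction factor.

Every inhibitor and the vehicle will have resting and activated wells, matched for cell number and exposure time. Disrupted kinase signaling can lower resting CD63, which a shared baseline would count as inhibition. Plates will be chilled and spun, with supernatants saved for ELISA and pellets stained unpermeabilized. Toxic treatments will be excluded because dead cells leak MPO.

For each readout within each experiment, we will calculate:

Percent inhibition = 100 × [1 − (inhibitor activated − inhibitor resting) / (vehicle activated − vehicle resting)].

Ranks will follow mean MPO inhibition across at least three independent experiments, with more if pilot variability requires it. Differences within noise will be ties.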